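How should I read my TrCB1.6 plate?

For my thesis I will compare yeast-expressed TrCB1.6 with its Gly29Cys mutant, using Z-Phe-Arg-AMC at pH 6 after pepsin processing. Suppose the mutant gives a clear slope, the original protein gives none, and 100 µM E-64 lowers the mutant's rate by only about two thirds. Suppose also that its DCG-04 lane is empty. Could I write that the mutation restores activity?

That pattern arises from the restored enzyme's own behavior. With Cys29 back, TrCB1.6 cleaves your substrate and partly resists E-64, for reasons nobody knows. It is also unstable and gives no DCG-04 signal, possibly because the protein is lost. The familiar inhibitor and probe requirements would therefore fail a true rescue.

Your strongest evidence would be the silent original protein, provided it receives identical processing. Add a well with only the pepsin treatment, and sample activation early, as the maximum falls within five minutes. Present inhibition as a separate result, calculated against a vehicle control that has stood equally long.

To address contamination, preincubate both proteins in E-64 plus either iodoacetamide, in excess over DTT, or combined serine, metallo and aspartic inhibitors confirmed to spare active cathepsin B. Prepare fresh protein if the combination inhibits, neither addition does, or the original protein shows activity. If only iodoacetamide cuts the rate further and your controls are flat, write that the mutation restores activity with partial E-64 resistance.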